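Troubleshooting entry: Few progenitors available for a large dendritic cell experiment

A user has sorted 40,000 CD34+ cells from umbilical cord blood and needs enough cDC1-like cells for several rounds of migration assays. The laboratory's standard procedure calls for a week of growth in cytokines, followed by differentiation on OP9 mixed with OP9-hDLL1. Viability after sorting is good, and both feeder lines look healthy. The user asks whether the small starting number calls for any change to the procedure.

Follow the standard procedure. Cytokine-only expansion and OP9-only stroma become a concern when progenitors come from non-mobilized adult blood. Those cells can grow poorly at both stages, and may do much better seeded directly on irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1. This sample is cord blood, for which the usual steps were developed, so that reason to switch is absent. Pre-expand, transfer and differentiate as planned. Results with these cultures vary among laboratories, so check the count after expansion and the cDC1 yield before scheduling assays.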